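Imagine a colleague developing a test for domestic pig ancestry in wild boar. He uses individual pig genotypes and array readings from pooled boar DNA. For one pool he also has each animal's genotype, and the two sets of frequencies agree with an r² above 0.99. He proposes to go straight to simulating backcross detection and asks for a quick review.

That r² measures correlation, and pooled frequencies can correlate this well while still inflating Fst. He should calculate panel Fst against the pigs from both versions of his paired sample. If the pool's value is no larger, he can proceed. Otherwise, the first thing to try is a more cautious simulation. He should move boar frequencies of 0 and 1 to 0.025 and 0.975, then sample Beta(200f, 200(1 − f)) for every boar frequency f until a value lands closer to the pigs' frequency. If detection becomes inadequate with those values, he should reevaluate with individual boar genotypes.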